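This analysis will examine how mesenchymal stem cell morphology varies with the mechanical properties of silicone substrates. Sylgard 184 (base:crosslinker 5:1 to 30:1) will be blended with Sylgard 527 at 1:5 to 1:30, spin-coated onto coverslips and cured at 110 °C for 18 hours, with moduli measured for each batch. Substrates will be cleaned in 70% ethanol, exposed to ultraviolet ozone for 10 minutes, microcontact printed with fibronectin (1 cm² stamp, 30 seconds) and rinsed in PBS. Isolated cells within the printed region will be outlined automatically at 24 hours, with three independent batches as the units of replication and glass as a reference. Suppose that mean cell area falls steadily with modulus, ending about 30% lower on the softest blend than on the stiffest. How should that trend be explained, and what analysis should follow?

Cells spread by pulling against their adhesions, and a more compliant substrate supports less adhesion reinforcement. A graded 30% decrease in area is consistent with that response.

Unequal fibronectin transfer could imitate it, because the blends differ in tack and mobile silicone. However, all share similar surface chemistry and treatment, and printing normally deposits more fibronectin than spreading requires. Coverage would probably have to fall severalfold, steadily across the series, to explain the trend. That is unlikely, particularly after cells have had 24 hours to add their own matrix.

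Ultraviolet ozone could also stiffen the surface, but ten minutes is a fairly mild exposure. Any resulting skin would tend to conceal mechanical differences rather than create this trend.

The best explanation is therefore reduced spreading in response to substrate mechanics. Area should be modelled against the logarithm of each batch's measured storage modulus, with cells nested within coverslip and batch, and glass shown separately. Because softer formulations may also be more dissipative, loss tangent should be examined alongside stiffness, especially among blends with similar storage moduli. If the two covary closely, the effect should be attributed to mechanics jointly. Fibronectin staining of the extreme blends would provide a simple supporting check.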